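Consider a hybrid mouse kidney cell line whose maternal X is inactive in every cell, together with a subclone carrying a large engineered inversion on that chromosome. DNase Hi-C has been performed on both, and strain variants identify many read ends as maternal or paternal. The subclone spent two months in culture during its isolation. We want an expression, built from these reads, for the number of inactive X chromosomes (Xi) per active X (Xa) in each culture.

Hi-C reads are recovered contacts, so a homolog with n copies yields ends proportional to n × m × (c + t). Here m is allelic mapping efficiency, and c and t are per-copy yields within and between chromosomes.

Because c runs higher on the Xi, totals overstate its abundance. Editing can raise c further, so dividing by the parent need not cancel it.

Therefore keep only interchromosomal pairs, excluding Xi–Xa pairs and assigning each end by its own variants. Balanced autosomes cancel m:

Xi/Xa = (maternal X ends/paternal X ends) / (maternal autosomal ends/paternal autosomal ends).

This assumes equal t for both homologs, which has limited support, so check against genomic DNA.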